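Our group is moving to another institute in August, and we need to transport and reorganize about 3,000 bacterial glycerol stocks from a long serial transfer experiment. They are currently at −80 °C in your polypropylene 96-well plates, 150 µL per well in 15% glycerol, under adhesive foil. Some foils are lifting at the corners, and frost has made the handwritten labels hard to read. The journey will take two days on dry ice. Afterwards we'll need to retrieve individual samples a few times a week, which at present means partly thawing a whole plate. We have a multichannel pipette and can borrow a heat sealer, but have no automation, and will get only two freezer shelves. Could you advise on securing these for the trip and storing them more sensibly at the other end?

I would move the plates frozen, keep them as an archive, and make a working copy in individually capped tubes after you arrive. You have only about 32 plates, so both sets should fit on two shelves.

Start with the labels. Working on dry ice, wipe off the frost, photograph each plate, and record its well map in a spreadsheet. Avoid ethanol, which removes marker. Add printed labels rated for application to frozen surfaces.

Leave sound foils alone and replace the lifting ones with peelable heat seals for polypropylene. Practice on a frozen dummy plate, starting around 170 °C for two to three seconds, and check that the seal survives a night on dry ice. Peel old foils with the wells frozen hard, and get the rims dry and free of adhesive. If they won't seal, press fresh freezer-rated foil on with a roller and strap a lid over it.

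Bag each plate with an ID card, and pack tight stacks in a thick, vented foam box with about 20 kg of dry ice to allow for delays. Keep it out of the passenger compartment, check the shipping rules for your strains, and have the destination freezer already cold. Duplicate irreplaceable time points beforehand and send them separately.

For the working set, use 0.5 mL screw-cap tubes in 96-format racks, which suit your multichannel. Thaw each plate once, spin briefly before unsealing, mix, transfer 50 µL, then reseal and refreeze promptly. Splitting avoids the regrowth that would shift genotype frequencies in mixed populations. Keep one set per shelf in metal racks, in different freezers if possible.

To retrieve a sample, put its tube on dry ice and scrape the surface with a sterile tip. If tubes are too expensive, this also works on your plates, starting today: wipe the foil, pierce one well, scrape, and patch the hole, with no thawing at all.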